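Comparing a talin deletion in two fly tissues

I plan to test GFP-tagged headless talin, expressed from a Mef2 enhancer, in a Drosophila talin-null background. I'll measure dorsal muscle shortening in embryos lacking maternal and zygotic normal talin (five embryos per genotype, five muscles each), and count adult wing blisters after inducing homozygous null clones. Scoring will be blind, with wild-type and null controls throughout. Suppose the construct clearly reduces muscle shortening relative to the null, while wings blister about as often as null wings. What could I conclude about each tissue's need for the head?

A failure to rescue only tells you about the missing domain if the protein is present in the cells that need it. One might wonder whether headless talin is less stable in the pupal wing than in embryonic muscle, since low levels would mimic a requirement for the head. Here, though, the protein will be missing from the wing for a more basic reason. Mef2 enhancers drive expression in muscle and its precursors, including the myoblasts attached to the wing disc, but not in the wing blade epithelium. Blisters arise when that epithelium loses the integrin adhesions joining its dorsal and ventral layers.

Your wing clones will therefore be ordinary talin-null cells, and they should blister at the null rate. Full-length talin expressed from the same enhancer would fail too. Blind scoring and wild-type and null controls won't expose this, although looking for GFP in the clones would.

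The muscle result is informative because the construct is expressed there and, with maternal and zygotic talin removed, the improvement can't be credited to leftover normal protein. It shows that headless talin retains some function. To learn how much, compare it with full-length talin from the same enhancer, which also accounts for the tendon cells remaining null. Treat the five embryos as your replicates.

For the wing, express both constructs from a ubiquitous or talin promoter at the same insertion site, and check that their GFP levels in pupal wing clones are comparable. That also deals with stability. If full-length talin then prevents blisters and headless talin doesn't, you have evidence that the wing needs the head.

As designed, you could conclude that talin can provide at least part of its muscle attachment function without the head. You could conclude nothing about the wing's need for the head, or about a difference between the tissues.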